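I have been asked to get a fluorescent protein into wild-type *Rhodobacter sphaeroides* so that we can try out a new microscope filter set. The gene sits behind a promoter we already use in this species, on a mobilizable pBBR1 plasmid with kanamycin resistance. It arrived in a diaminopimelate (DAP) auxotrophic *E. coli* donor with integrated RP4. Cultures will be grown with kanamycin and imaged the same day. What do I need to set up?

The species makes me pause, because mini-Tn7 delivery into wild-type *R. sphaeroides* can give no colonies even with two RP4 donors. In that procedure, two suicide plasmids must reach one cell, and briefly expressed transposase must insert the cargo before it is lost. For that job I would add a conjugal helper strain and consider expressing tnsABCD in the recipient beforehand.

My construct, however, is on pBBR1, which replicates in *Rhodobacter*. Only one plasmid has to arrive, and nothing has to transpose. Transposase would have no role, and the donor already supplies the transfer functions. An ordinary two-strain mating is the right choice.

I will wash the donor and recipient, mix them, and spot them on antibiotic-free agar with DAP at 30°C overnight. Then I will resuspend the spot and plate dilutions on Sistrom's medium with kanamycin and no DAP, alongside each parent alone as a control. After restreaking a few colonies, I will compare their fluorescence with the untagged parent and keep them under selection until imaging.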